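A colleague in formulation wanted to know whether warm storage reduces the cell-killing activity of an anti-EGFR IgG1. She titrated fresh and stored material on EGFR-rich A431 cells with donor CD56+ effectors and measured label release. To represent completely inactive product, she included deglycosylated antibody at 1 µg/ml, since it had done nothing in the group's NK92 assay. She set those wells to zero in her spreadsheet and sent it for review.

Reset zero to effectors plus targets without antibody, and titrate the deglycosylated material as a weakened antibody. Primary cells are far more sensitive than NK92 cells, so it may still kill, with a curve shifted roughly 200-fold and about 40% of the parent's lysis at 1 µg/ml. Subtracting that value would remove real killing and push low doses below zero. Those sizes come from trastuzumab on one target line, so she must measure them for her product.

The repeat should run as follows.

1. Rest isolated CD56+ cells overnight, then use five per target for three hours. They give steadier lysis than unfractionated mononuclear cells.
2. Within each donor, run fresh, stored and deglycosylated antibody in identical tenfold steps from 0.0001 to 1,000 ng/ml. Trim uninformative low doses after a pilot.
3. Include no-antibody, spontaneous-release and maximum-release wells. To test Fc independence, add F(ab')2 or CD16 blockade, plus antibody-treated targets without effectors.
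4. Calculate specific lysis as 100 × (sample − spontaneous)/(maximum − spontaneous), then subtract the no-antibody lysis from every curve.
5. Fit four-parameter logistic curves, and compare log EC50 differences and maximum lysis ratios within donors. For any curve still climbing, report top-dose lysis and the concentration shift at equal lysis.
6. Confirm that fresh antibody shows both plateaus and that the deglycosylated curve returns to baseline at low doses. Describe it as inactive only where it matches baseline.

If the deglycosylated material kills, she should check its purity. Many weak Fc contacts acting together might explain the activity, but that is unproven, and about 0.5% glycosylated antibody could produce a similar shift.

This design can reveal a storage-related potency loss of about twofold. Much smaller changes may escape it, so overlapping curves would not prove that the samples are identical.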